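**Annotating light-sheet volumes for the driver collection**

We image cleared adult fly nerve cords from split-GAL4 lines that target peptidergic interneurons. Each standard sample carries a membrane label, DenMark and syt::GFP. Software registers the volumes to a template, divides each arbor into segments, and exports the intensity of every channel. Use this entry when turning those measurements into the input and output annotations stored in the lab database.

The usual approach is to divide syt::GFP by DenMark and label low-ratio segments as input, using the brightest terminals as a staining control. This can erase real outputs. In peptidergic cells, syt::GFP may mostly trace dense-core vesicles, so a sample can pass that control while its clear-vesicle synapses stay dark.

1. Enter "synaptic output unresolved" for every segment judged negative with syt::GFP alone. Changing the threshold cannot recover vesicles that the reporter does not label.
2. Trace single-cell clones in the membrane channel. Otherwise, one cell's axon crossing another's dendrite can resemble a mixed segment.
3. Add nsyb::GFP samples and peptide staining, then compare all markers by region. This is the most important step, because nsyb::GFP can expose output away from peptide stores. Dscam17.1::GFP can replace DenMark, but GFP::shal2 may miss fine branches.
4. Fill separate fields for input, synaptic output and peptide release, since they can coexist. DenMark with nsyb::GFP and no peptide suggests the first two. All markers together suggest all three. Peptide-rich varicosities without DenMark suggest peptide release, often outside synapses. DenMark with both vesicle reporters negative suggests input.
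5. Exclude dim, unbroken signal along primary neurites, because it is probably cargo in transit.
6. Send disputed segments for serial-section immunogold electron microscopy, since fluorescence only suggests a synapse. Require clustered clear vesicles or a dense bar opposite a postsynaptic thickening, as T-bars may be scarce. Include stretches between varicosities, which also bear synapses. An active-zone reporter is a reasonable but unvalidated interim check.
7. If the antibody fails on sections, express a peptide with a proven antibody and verify that its native projections are distinguishable. To capture exocytosis, incubate in 0.4% tannic acid for 30 minutes before fixation.
8. Treat synapse counts as minimums, because peptide labeling misses peptide-poor profiles.

Never assign mixed polarity by default. The reporter preferences are inferred from one cell class, so test each line.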